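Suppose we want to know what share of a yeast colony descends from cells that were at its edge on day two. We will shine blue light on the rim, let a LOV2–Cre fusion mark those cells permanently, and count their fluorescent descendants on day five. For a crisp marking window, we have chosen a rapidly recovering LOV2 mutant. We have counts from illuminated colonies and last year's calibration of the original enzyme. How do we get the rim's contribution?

Start by growing the mutant for all five days without light, beside the original enzyme. Our ancestry estimate assumes that fluorescence means a cell's ancestor was illuminated. But mutations that retune recovery frequently make the switch leak, and every dark excision founds a falsely marked lineage. Subtracting last year's background could therefore exaggerate the rim's contribution.

Next, illuminate matched test cultures at the same temperature and measure their maximum conversion. Keep the dark fraction visible, and compute marking efficiency as (light − dark)/(ceiling − dark). If the mutant leaks appreciably or barely responds, screen several others or return to the parent, then repeat the colonies. Arithmetic cannot tell you which individual lineages are false.

Our crisp window also needs testing. Compare pulses every 10 and 60 seconds, at 10–50% illumination. A quicker switch falls behind across long gaps and catches up across short ones. Expect possibly far less acceleration than the isolated domain shows.

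These cautions come from few constructs, and labs disagree, so verify them in your strain before interpreting ancestry.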